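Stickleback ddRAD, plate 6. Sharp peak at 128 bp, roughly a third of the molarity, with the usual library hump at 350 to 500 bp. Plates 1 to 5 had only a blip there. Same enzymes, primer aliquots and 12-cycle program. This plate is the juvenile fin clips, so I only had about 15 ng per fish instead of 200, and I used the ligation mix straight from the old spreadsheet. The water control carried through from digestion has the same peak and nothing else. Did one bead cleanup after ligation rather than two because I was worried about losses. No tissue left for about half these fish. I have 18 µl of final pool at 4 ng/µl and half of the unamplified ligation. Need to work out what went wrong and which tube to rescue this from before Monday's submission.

That's almost certainly adapter dimer, and I'd rescue the final pool first. The old mix gave you about 13 times the usual adapter excess, and one cleanup let more through. The water control fits, since dimer needs no fish DNA.

1. Bring 9 µl of the pool to 50 µl and add 40 µl of beads (0.8x). Wash twice with fresh 80% ethanol and elute in 12 µl, keeping the supernatant.
2. Check the Qubit and trace. Dimer is only about 13% of the mass, so expect around 2 ng/µl, or 7 nM. Aim for under 1% dimer by molarity, because it clusters preferentially, and confirm the core's limits.
3. If recovery is good, clean the other half and combine them. Repeat at 0.8x if the peak persists.
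4. If too little survives, clean half the remaining ligation twice at 0.8x, amplify in several 12 to 14 cycle reactions, and clean again. Keep gel or Pippin selection for stubborn dimer, as it loses more material.

Low input may mean fewer loci and more allele dropout, which extra cycles won't fix, so compare missingness and heterozygosity with plates 1 to 5. The saved ligation is your source of additional unique molecules. For future juveniles, dilute the adapters about tenfold and keep both cleanups.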